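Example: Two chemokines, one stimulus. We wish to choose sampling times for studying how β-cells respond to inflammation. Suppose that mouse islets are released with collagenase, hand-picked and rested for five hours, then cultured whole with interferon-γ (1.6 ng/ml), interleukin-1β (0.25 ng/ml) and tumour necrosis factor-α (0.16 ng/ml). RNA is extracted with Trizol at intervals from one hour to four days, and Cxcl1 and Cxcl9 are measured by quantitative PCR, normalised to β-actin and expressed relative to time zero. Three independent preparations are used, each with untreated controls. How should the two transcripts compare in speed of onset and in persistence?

Whole islets contain resident macrophages and endothelial cells, which can also make these chemokines. However, hand-picked mouse islets are roughly three-quarters β-cells, while leukocytes make up only about one per cent. To supply most of either transcript, each leukocyte would need to contain some seventy times as much as a β-cell. Since β-cells respond strongly to these cytokines and express both genes themselves, so small a population is unlikely to alter the time courses enough to change our sampling.

Cxcl1 should be fast and largely transient. Interleukin-1β, helped by tumour necrosis factor-α, activates NF-κB within minutes, so the transcript should be well up at one hour and peak at roughly one to three hours. It then falls substantially as feedback inhibition develops and the unstable message decays, although it may stay above the controls.

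Cxcl9 depends chiefly on interferon-γ and STAT1. It should build more slowly, reach high levels by roughly 6 to 24 hours and remain elevated for days. Sampling at 0, 1, 3, 6, 12, 24, 48 and 96 hours would capture both patterns.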